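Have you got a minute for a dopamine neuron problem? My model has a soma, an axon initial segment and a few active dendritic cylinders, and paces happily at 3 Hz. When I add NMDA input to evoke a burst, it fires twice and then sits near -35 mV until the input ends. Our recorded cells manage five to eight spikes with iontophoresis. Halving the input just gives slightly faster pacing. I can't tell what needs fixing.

Your model is going into depolarization block, most likely because it doesn't repolarize enough between spikes for sodium channels to recover. Plot sodium availability in the initial segment, including any slow inactivation gate, then try these in order:

- If the troughs get shallower as availability collapses, raise the delayed rectifier conductance 1.5 to 2 times, including in the dendrites. Also check that dendritic SK channels are receiving a calcium signal.
- If the dendrites stay depolarized throughout, check the NMDA magnesium block, starting with the standard Jahr and Stevens form and your bath concentration. The block must return between spikes for the dendrites to repolarize. Remove any AMPA component while testing, since it favors depolarization block.
- If the troughs are deep but spikes still fail, speed up sodium recovery or shift inactivation about 5 mV positive, within what your data allow. Then try 50% more sodium conductance in the initial segment.

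For a quick check, inject a 20 to 50 ms hyperpolarizing pulse during the plateau. Restored spiking supports inadequate repolarization.

Halving the input may also have skipped the bursting range, so sweep from 50 to 100% in 5% steps, using a gradual rise and decay like your iontophoresis. After each change, confirm that 3 Hz pacing survives. If hand tuning fails, fit sodium, potassium and NMDA conductances together against both pacing and burst recordings.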